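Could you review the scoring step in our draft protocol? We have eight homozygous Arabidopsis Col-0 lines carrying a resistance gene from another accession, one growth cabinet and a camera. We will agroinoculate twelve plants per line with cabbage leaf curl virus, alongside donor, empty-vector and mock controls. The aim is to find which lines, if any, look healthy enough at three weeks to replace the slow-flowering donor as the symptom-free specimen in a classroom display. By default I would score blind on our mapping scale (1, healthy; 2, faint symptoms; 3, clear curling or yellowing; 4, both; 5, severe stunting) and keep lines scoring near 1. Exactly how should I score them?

I need this score to identify plants that look healthy in a classroom three weeks after inoculation. A line could carry plenty of virus while showing nothing, but it would still be a symptom-free specimen, so measuring viral DNA would not change the choice.

The inoculation itself could affect appearance. Wounding the rosette can distort young leaves, and Agrobacterium can cause some yellowing or slow growth. The mock and empty-vector controls should show me how much damage occurs without viral disease. Transgene insertion or the resistance gene could also make a line small or pale. That would matter for explaining the phenotype, but an unhealthy-looking line is unsuitable for this display whatever the cause.

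Failed inoculation could make a susceptible line look good. With twelve plants per line, occasional escapes are unlikely to carry a whole line: even if half of all inoculations failed independently, all twelve would escape only about once in four thousand trials. Wholesale failure would show up as an absence of disease throughout the cabinet. I am reading the empty-vector controls as including virus-inoculated Col-0 without the resistance gene, which would settle that directly. If the term means only virus-free Agrobacterium, I would need a few inoculated Col-0 plants for that purpose.

The scale is coarse and its steps are unequal, which might hamper ranking partially resistant lines. Here, though, I only need to separate healthy plants from visibly affected ones, and scores of 1 and 2 already cover that boundary. The donor's slower flowering changes its shape, but I can judge curling and yellowing without expecting Col-0 to resemble it. Image analysis would add little when the final test is what a person sees.

I see little risk of the default scoring selecting the wrong specimen. I would go ahead as drafted, scoring each plant blind from 1 to 5 at three weeks and keeping lines whose plants are consistently at or near 1.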